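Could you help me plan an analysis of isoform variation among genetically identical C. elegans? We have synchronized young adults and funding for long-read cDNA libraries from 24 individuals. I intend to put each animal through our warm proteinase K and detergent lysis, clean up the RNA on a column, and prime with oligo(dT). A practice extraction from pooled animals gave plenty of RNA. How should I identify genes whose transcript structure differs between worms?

Change the extraction before collecting these animals. Warm digestion can fragment RNA while leaving the yield normal, and a column cannot repair it. Oligo(dT) priming then captures shortened 3′ pieces, so uneven damage can look like isoform variation.

Bead-mill the worms intact, with no predigestion. Put each washed animal in 350 µL of RLT containing 1% beta-mercaptoethanol, with a 5 mm RNase-free steel bead. Immediately run a TissueLyser for 2 minutes at 20–30 Hz at room temperature, reverse the rack, and repeat. Spin for 3 minutes at full speed, mix the supernatant with an equal volume of 70% ethanol, and purify by RNeasy.

These settings are starting points, so try them first on three pools of about 30 worms. Measure yield, and look for an RNA Quality Number of at least 8 by capillary electrophoresis. Evidence for integrity comes from pools, since individuals give too little RNA to check reliably.

Extract a control pool beside your 24 animals. Compare isoform proportions only after confirming that their cDNA sizes and gene-body coverage are good and similar.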